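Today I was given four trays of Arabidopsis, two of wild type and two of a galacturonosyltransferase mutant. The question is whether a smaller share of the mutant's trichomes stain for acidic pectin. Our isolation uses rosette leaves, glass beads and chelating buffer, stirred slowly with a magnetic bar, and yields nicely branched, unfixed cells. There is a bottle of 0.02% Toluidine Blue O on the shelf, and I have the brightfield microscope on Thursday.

My instinct is to stain for a few minutes, as I do with sections, but these are whole cells that have been handled gently. Most would still look glassy by then, even in wild type. Five minutes suits vortexed trichomes, presumably because they get injured, whereas stirred ones need roughly an hour. With a quick stain I could mistake slow dye entry for a pectin defect, or wrongly blame the chelator.

So I will stir both genotypes at the same speed for the same duration, mix 20 µL of each rinsed suspension with 20 µL of dye, and leave the closed tubes in a drawer at room temperature for 60 minutes. Nobody has given me an established minimum, so on Wednesday I will sample both at 5, 30, 60 and 120 minutes and pick a time when neither is still gaining stained cells. A vortexed tube will be my dye control.

I must keep faint cells in my totals, since dropping them could leave me comparing damage. If many remain, I will stain longer before concluding anything.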